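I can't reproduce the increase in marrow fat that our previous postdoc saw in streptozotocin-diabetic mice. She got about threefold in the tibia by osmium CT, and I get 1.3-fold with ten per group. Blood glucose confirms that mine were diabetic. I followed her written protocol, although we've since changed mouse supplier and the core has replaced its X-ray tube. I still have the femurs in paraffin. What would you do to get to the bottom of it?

I'd suspect the supplier change first, since substrain and microbiome can alter both baseline marrow fat and the response to streptozotocin. Before buying mice, though, compare your absolute volumes with hers. Higher controls suggest a different baseline, while lower diabetic values suggest a weaker response or weaker staining.

Then run both sets of raw scans through one analysis, separating proximal from distal tibia. Including the already fatty distal marrow can easily dilute threefold to 1.3-fold, and her actual region may never have reached the written protocol. A new tube can also shift intensities, so ask about recalibration and rescan a few of her bones if they survive. Check yours for unstained cores, which call for fuller decalcification and fresh osmium.

Meanwhile, section the femurs as your independent test. Measure adipocyte number and area in the distal metaphysis, blinded, at three levels per bone. A large increase points to your staining or CT, while a small one supports biology, although femur and tibia needn't match exactly.

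If it looks biological, ask her about age, sex, diet, diabetes duration, weight loss and actual glucose values, since diabetic mice vary greatly in severity. Then run both suppliers side by side, each with vehicle controls. If neither gives threefold, her estimate may simply have been high.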